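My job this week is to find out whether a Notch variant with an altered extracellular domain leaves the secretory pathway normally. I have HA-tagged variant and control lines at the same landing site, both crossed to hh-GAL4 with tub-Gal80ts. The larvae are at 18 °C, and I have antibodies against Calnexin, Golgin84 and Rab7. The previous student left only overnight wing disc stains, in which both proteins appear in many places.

I need a batch of receptor of roughly one age, which overnight expression cannot provide. My instinct says that a couple of hours at 29 °C would leave the discs blank, but that confuses first appearance with full strength. Two hours can be enough to label lone posterior cells, and their isolation will let me see whose protein is whose.

I will give both genotypes that pulse, dissect some immediately, and put the others back at 18 °C. I must hunt with a high-power objective and section through the nuclei, comparing against the anterior side. The first dots should be perinuclear endoplasmic reticulum, so I will use Calnexin to avoid mistaking them for endosomes.

In the control, I expect Golgi signal about an hour into the chase, apical membrane at two hours, and endosomes by four. A variant that lingers with Calnexin would suggest an exit defect.

These timings have only qualitative support, so I will pilot the control, warming longer if it is empty and less if cells run together. A subtle slowdown could still escape me.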